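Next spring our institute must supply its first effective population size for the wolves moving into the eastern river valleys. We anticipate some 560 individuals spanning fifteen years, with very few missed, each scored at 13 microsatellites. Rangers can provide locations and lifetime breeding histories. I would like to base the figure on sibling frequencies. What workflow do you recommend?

Plan to remove close kin within about one home range and no farther. Removal counters the downward bias from oversampled families, but overdoing it also lowers the answer. In expanding wolves with nearly complete coverage, expect about 40% less at 25 km than at 10 km.

Split your records into three five-year cohorts. Simulate families to set a first-degree relatedness threshold, trying 0.45 first. In each cohort, discard one member of every pair above that threshold whose samples lie within your home-range distance, starting at 10 to 15 km. Then reconstruct sibships in COLONY using full likelihood and monogamy.

The rangers' histories give you a benchmark: Ne = (kN − 1)/(k − 1 + V/k). Here N is the number of territorial adults, k is the mean lifetime number of offspring that establish territories, and V is its variance. Expect each genetic estimate to lie near the benchmark for the end of its period.

For spring, submit the latest cohort's locally pruned estimate, with the removal distance and demographic value beside it.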